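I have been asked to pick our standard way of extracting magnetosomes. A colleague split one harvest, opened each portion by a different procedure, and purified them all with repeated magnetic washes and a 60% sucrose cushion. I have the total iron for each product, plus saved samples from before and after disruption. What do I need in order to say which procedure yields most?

Ranking by iron could reward the worst lysis. Unbroken cells are magnetic, can survive both washes and cushion, and may hold only 25–45% of their iron as magnetite. Broken cells lose the rest during washing.

I will count DNA-stained cells before and after disruption to get the unlysed fraction, u. Iron overstates free magnetosomes by an estimated factor of 1 + ku/[f(1 − u)], with magnetite share f at 0.25–0.45 and relative cell recovery k at 0–1. At 90% lysis and equal recovery, that adds roughly 25–45%. I won't call a lead that size better yield.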